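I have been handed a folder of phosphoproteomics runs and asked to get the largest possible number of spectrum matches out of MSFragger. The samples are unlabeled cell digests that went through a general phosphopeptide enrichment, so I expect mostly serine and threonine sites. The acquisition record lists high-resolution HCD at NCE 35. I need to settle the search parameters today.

Ordinarily I would make phosphate a variable modification, but that assumes it stays on the fragments, and at this energy it mostly leaves. Labile offsets describe that properly.

I am tempted to use both as insurance. Near NCE 25 that would cost little, but here offsets alone should find about a seventh more matches. Do peptides with several phosphates need the variable setting? They do not, because their summed mass and stripped backbone identify them. So variable phosphate goes entirely.

I will set labile offsets of 0, 79.96633, 159.93266 and 239.89899 on S/T/Y, with delta mass localization and a −18.01056 fragment remainder. Diagnostic and peptide remainder ions stay blank, and neutral loss removal stays on because water loss looks the same. I will report shifts as variable modifications, validate with Percolator at 1% FDR, and place sites using PTMProphet's lability mode without the phosphoric acid loss.

The size of the gain is not widely established, so I will also search one file both ways and count spectra, distinct peptides and confident sites.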